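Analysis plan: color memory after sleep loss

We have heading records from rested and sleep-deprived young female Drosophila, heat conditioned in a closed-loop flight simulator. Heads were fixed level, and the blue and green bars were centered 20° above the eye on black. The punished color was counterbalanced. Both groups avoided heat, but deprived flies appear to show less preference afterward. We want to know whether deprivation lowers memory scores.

These records arise as each fly's yaw torque rotates the panorama, letting it choose which color to face. One color brings heat during training, and continued avoidance with the heat off measures memory.

On black, a low score can reflect the display when patterns fall at or below the eye's equator, whether through low mounting or an upturned head. Here the bars were at +20° and heads were level in both groups. That explanation does not apply, so we will use the standard analysis.

For each fly, we will calculate (safe time − punished time)/total time before training, during training and in the heat-off test. The test index is the primary outcome, with the fly as the unit of analysis. We will compare groups using a two-sided Mann-Whitney test and report the difference with a confidence interval. Pretraining preference and training avoidance will be reported alongside it. If those are comparable and the test index is reliably lower after deprivation, we will conclude that the treatment reduced memory performance.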